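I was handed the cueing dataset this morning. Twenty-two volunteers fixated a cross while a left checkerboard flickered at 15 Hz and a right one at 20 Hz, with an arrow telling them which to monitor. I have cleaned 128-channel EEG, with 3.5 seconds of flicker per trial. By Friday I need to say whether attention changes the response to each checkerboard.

My instinct is to pool conditions and take the strongest contralateral electrodes. Pooling would avoid circularity, but I would still be assuming that attention just multiplies a fixed map. The effect can sit ipsilateral to the checkerboard while the response peaks opposite it, so I could report nothing simply by looking in the wrong place. Contralateral gain happens too. I need to test the whole scalp.

I'll drop the first half second, detrend, and Fourier transform the remaining three seconds. From the single-trial coefficients F, I'll get evoked power, |mean(F)|², and coherence, |mean(F/|F|)|, then make attended-minus-unattended maps per person, tag and measure.

Those go into a cluster-based permutation test. I'll threshold paired t-values at p < .05 and sum same-sign neighbours, allowing links across the midline. Then I'll randomly sign-flip people's whole maps 2,000 times, saving the largest absolute sum each time. A real cluster must beat the 95th percentile, or the 98.75th with Bonferroni correction for my four tests.

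Friday's figure should show both conditions beside their difference, so I can see whether effect and peak coincide.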